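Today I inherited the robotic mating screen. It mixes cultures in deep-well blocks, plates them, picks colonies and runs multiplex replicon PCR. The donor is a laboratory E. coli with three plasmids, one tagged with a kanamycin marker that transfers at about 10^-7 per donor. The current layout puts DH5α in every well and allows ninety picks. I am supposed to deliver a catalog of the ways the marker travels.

Replicate wells would all share DH5α's bias. With transfer this infrequent, the recipient may decide which rearrangements I see, even among recA⁻ strains. I'll load counterselectable DH5α, HB101 and a non-K-12 strain against the same four donor cultures, taking thirty picks per recipient. Experience elsewhere is mixed, so I'll compare their profiles before believing in an effect.

Afterward, I'll transform every product type into one plasmid-free host and rerun against a common recipient and its original partner. A big frequency gain would suggest that rearrangement was rare and subsequent conjugation easy.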